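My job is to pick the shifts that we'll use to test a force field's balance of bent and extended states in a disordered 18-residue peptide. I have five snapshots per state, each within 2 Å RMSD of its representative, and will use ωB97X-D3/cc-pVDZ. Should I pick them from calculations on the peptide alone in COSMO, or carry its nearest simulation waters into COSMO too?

The second option adds a randomly varying ingredient to a very small sample. Nature averages over such an ingredient, but five draws leave it showing as spread. A simpler model may be consistently wrong, yet consistent errors vanish when I compare states.

Here the draws are hydration shells. Their variation would count against each nucleus, and I'd discard shifts that really do track bending, leaving a weak test of the force field.

I'll select using COSMO alone, then. At this sample size explicit waters can mask most conformational differences, which matters more for selection than their better absolute amide proton shifts. Since other groups' results are mixed, I'll rerun several residues with waters and see whether the spread rises.

Before any DFT I'll run UCBShift-X, SPARTA+ and PPM, which can separate states at least as well. Atom type won't tell me where to look, so every nucleus gets scored, and I'll keep those with means more than 3.29 pooled standard deviations apart, preferably by several methods.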